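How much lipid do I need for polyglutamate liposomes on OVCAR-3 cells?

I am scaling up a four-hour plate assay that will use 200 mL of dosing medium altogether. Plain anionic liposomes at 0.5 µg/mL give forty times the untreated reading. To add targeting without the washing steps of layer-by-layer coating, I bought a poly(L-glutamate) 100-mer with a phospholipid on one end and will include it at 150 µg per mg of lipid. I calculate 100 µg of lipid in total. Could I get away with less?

You will probably need more, around 1 mg plus a test batch. Skipping the layers changes what the polymer does.

When poly(L-glutamate) is adsorbed over poly(L-arginine), it lies in loops and flat stretches that are thought to offer many side chains to the cell at once. Association can be about ten times that of plain liposomes. When it is crowded onto the surface by one end, it seems to behave more like a PEG coat, and association can drop to a tenth of the plain level. The charge can look much the same throughout.

Your loading is near the maximum, so assume the drop applies. The chains are long enough to bridge the spaces between anchors, and adding more gives you discs or micelles.

Call the coated-to-plain association ratio r. At equal brightness and dose, total signal is A + r(S − A), where S is the plain reading and A the untreated one. With r = 0.1, your fortyfold signal becomes about fivefold. Multiplying the dose by 1/r gives 5 µg/mL, hence 1 mg for 200 mL.

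Those factors are based on a single ovarian line, and the scaling assumes you stay below saturation, so check first:

1. Dose plain liposomes at 0.5 µg/mL and grafted ones at 0.5, 1.5, 5 and 10 µg/mL.
2. Subtract the untreated reading and account for particle brightness.
3. Using the linear points, divide grafted signal per dose by plain signal per dose to get r.
4. Read your working concentration off the curve, and make sure viability and wash background are acceptable.
5. If the curve never gets high enough, go with plain or layered particles. Just mixing the polymer with cationic liposomes is unlikely to help.

Do the same comparison for any other coating. Anchored hyaluronan can actually increase uptake in CD44-rich liver cancer cells, so 0.1 is no universal factor.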